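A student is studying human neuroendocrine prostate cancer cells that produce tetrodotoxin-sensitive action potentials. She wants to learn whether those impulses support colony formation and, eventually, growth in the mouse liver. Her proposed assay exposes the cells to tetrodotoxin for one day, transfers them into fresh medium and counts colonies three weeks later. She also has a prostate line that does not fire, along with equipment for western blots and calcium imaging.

Excitable cells can compensate for prolonged silence, so removing a blocker may leave them more active than untreated cells. Colonies grown afterwards can reflect that stimulation.

**Question 1. What should she change to make her counts answer the question?**

She should maintain the block for the full three weeks. Her present assay could yield extra colonies and falsely suggest that impulses hold growth back. She needs a vehicle group, a group with 1 µM tetrodotoxin renewed at every feed, and a group washed after 24 hours. She should confirm silencing at that concentration and repeat all three conditions in the non-firing line, where no response is expected. Colonies remain the right endpoint because a short viability assay may show nothing.

**Question 2. How can she tell whether removing the drug stimulates her cells?**

She should measure the activity marker phospho-CREB before exposure, under block and at several intervals after removal. A rise above baseline suggests rebound, and calcium imaging can corroborate it. The evidence for rebound in cancer is indirect and comes from mouse small-cell lung cancer, so prostate cells need their own check. Because its duration is unknown, she cannot assume that delaying plating solves the problem.

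**Question 3. How should she extend the test to mice, and what would settle it?**

Tetrodotoxin is too toxic for systemic silencing, so she should express the chloride channel PSAM4-GlyR with luciferase. She must establish that its ligand, uPSEM817, suppresses firing with her cells' chloride gradient. A starting regimen is 0.3 mg/kg intraperitoneally on five days per week, with shorter gaps if a withdrawal test reveals overshoot. Dosing begins three days after intrasplenic injection for outgrowth, or at injection for seeding. Cells with and without the channel each receive ligand or vehicle. Animal support is limited, so a pilot should estimate the effect.

Reduced growth under verified, ongoing inhibition, with unchanged specificity controls, shows that firing promotes growth. More colonies after drug removal would not contradict this.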